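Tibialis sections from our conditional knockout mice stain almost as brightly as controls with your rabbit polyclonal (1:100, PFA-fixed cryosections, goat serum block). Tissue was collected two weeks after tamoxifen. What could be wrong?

My first suspicion is nonspecific staining, which is common with a polyclonal at 1:100 on fixed muscle, but the protein could also still be there after two weeks. The quickest way to separate these is to run a no-primary slide and a dilution series on both genotypes, alongside RT-qPCR and a western from the same mice.

If the no-primary slide is bright, the problem is autofluorescence or the secondary. Quench with 0.1 M glycine and use a highly cross-adsorbed far-red secondary, since fixed muscle fluoresces strongly in green. If it is dark, titrate the primary from 1:200 to 1:2,000 overnight at 4°C in 5% goat serum with 1% BSA. Put both genotypes on one slide, image at identical settings, and look for a dilution where only the control retains the expected pattern. Fresh-frozen sections with brief acetone or PFA fixation are also worth trying.

Next comes slow protein turnover. Muscle fibers don't dilute protein by dividing, and some structural and membrane proteins persist for many weeks. If the transcript is largely gone but a band of the right size remains, collect at four to eight weeks and repeat the western.

If the transcript is barely reduced, check for the recombined allele by PCR on muscle DNA. Poor recombination calls for checking genotypes and dosing, typically 75 mg/kg daily for five days. Roughly half the nuclei in muscle belong to other cells, so some intact allele will always remain.

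Check the driver too, because Pax7-CreER leaves existing myonuclei unrecombined. With that driver, test freshly isolated satellite cells, where a stable protein may last months during quiescence. If it persists despite recombination, a cardiotoxin injury and eight weeks of regeneration should dilute it and rebuild fibers with knockout nuclei. Injure controls too, and confirm loss by western on myoblasts from that muscle in separate mice before testing regeneration with a second injury.

Finally, compare the immunogen region with your floxed exons. A truncated or internally deleted protein can retain the epitopes, often showing as a smaller band, and you would then need an antibody against the deleted region. Keep one qPCR primer inside that region for the same reason.

If the western shows clear loss but staining stays equal at every dilution, don't rely on this antibody for these sections, and switch to a knockout-validated one.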